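Five hundred micromolar arsenite is the customary way to make cells bundle RNA and protein into stress granules. Give that to prostate cancer cells on an androgen receptor blocker, and knocking down the receptor seems irrelevant. Give twenty, and knockdown delays assembly. The heavy dose probably overwhelms any need for the receptor's help.

So when an outcome comes too easily, it stops telling you what helps or hampers it. Now let's try some electrochemistry.

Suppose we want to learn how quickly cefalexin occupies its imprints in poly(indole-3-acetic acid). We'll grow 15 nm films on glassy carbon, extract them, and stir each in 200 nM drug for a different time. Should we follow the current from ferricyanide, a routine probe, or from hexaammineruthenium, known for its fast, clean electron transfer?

Speed sounds attractive, but effortless electron transfer is our heavy dose of arsenite, and bound drug is our knockdown. The extracted film barely checks hexaammineruthenium, probably because electrons reach it from farther away and the carboxylates don't repel it. You'd see a nearly flat time course and think binding slow or absent.

Our gentler test comes from a different molecule. Choose ferricyanide: both probes are blocked before extraction, but only this one stays usefully hindered afterwards. Extract for thirty minutes in 0.1 M NaOH, read in 10 mM ferricyanide at pH 7.4, and plot fractional current loss against incubation time, beside non-imprinted controls.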